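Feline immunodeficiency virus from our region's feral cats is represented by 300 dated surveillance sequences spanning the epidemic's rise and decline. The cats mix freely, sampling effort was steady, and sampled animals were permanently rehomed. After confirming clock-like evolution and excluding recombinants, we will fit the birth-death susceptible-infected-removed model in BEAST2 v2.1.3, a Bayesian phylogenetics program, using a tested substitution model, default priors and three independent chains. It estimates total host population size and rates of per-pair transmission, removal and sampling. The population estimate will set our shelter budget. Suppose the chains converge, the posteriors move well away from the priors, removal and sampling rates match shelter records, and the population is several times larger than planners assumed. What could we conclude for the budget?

Dated sequences yield a genealogy, whose branching times reflect transmission among infected cats. Uninfected cats leave no trace in it. Their number is inferred from how quickly transmission slows as susceptible animals run out, so the budget depends on the model's most indirect quantity.

A distorted genealogy is unlikely, given clock-like evolution, a tested substitution model and no recombinants. Population structure or fading surveillance could mimic a decline, but free mixing and steady effort answer both, and permanent rehoming fits the assumption that sampling ends transmission.

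The conversion to population size is less secure. Early growth depends on the per-pair transmission rate multiplied by the number of susceptibles, so five times as many cats with one fifth of the rate initially look identical. Covering the decline and knowing the sampled fraction help separate the two in principle. However, this BEAST2 model approximates the epidemic, using simulated trajectories to supply piecewise constant rates to a birth-death likelihood. Error in the shape of that slowdown can push population size up and per-pair transmission down while leaving their product, and the fit, nearly intact.

The reassuring results would not detect this. Three chains running the same approximation would converge on the same bias. Movement away from the priors shows that the likelihood is influential, without showing that it is accurate. Removal and sampling are rates per infected cat, so both can match shelter records while the total is wrong. The planners may have undercounted, but an inflated estimate would look just the same.

The result would therefore justify questioning the planners' figure, but not yet multiplying the budget. Severalfold overestimation is a real risk, though findings on this bias are mixed across labs, and its likelihood cannot be judged from this fit alone. Before the number is used, simulate comparable epidemics with an independent, exact simulator at both the planners' population and the larger one, and pass 300 sequences from each through the identical analysis. Unless it reliably recovers both sizes, base the budget on a mark-resight count.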